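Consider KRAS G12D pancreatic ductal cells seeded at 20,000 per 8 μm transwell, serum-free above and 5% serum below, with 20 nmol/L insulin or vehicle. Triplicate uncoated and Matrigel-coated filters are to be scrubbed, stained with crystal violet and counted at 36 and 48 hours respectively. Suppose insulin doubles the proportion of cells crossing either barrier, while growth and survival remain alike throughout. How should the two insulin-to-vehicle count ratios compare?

A transwell count records the cells that have passed through the pores and remain attached beneath the filter once the upper face is scrubbed. On an uncoated filter, cells need only migrate towards the serum. On a coated one, they must also get through Matrigel, so fewer usually cross and more time is allowed. In either case, the count is essentially the number seeded, multiplied by the proportion crossing and by a factor for growth and survival.

Insulin can act as a mitogen and survival factor, and 36 to 48 hours is long enough for extra divisions to inflate a count. That would require insulin-treated cells to multiply or survive better than vehicle-treated cells. Here growth and survival are alike throughout, so that factor cancels from each ratio, as does the common seeding number.

The different barriers and incubation times also cancel, because each insulin count is divided by a vehicle count from the same type of filter at the same time. For illustration, if 10% of vehicle cells cross the uncoated filter and 3% cross Matrigel, the counts before any shared growth would be 4,000 against 2,000 and 1,200 against 600.

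**Both ratios should be about 2, and so equal to each other** within counting error. The invasion-to-migration index is unchanged, meaning that insulin's effect on motility is enough to account for the increase through Matrigel.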